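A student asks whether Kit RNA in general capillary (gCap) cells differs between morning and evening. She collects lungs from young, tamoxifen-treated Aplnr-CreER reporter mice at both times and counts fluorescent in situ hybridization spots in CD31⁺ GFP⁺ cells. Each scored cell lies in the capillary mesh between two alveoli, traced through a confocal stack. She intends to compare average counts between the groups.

**When can this reporter misattribute expression to gCap cells?**

It can do so when labeled cells are pooled without regard to location, as in a bulk sort, because some belong to arteries and veins.

**Does that apply here?**

No. Every measured cell was seen within an alveolar capillary, so labeled arteries and veins contribute nothing. Aerocytes, the other capillary type, are almost entirely unlabeled.

**How should she analyze the counts?**

She should proceed as intended, averaging spots per cell within each mouse and comparing the morning animals with the evening animals.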